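Destroy a gene's start signal, a gene editor might reasonably think, and the protein is gone. Sometimes a little is still made, probably from a later starting point. Mass spectrometry can miss it, faint antibody staining gets written off as background, and a healthy animal appears to show that the protein is dispensable. One negative test has made a partial loss look total.

Consider a routine plan from cell biology.

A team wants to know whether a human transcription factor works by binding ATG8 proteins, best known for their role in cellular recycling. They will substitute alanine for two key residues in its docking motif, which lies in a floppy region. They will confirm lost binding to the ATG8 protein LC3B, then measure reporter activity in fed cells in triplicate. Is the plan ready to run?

Once again a tiny edit is to be certified by a single test, and function can live on in whatever that test overlooks. The alanines are the damaged start signal, and the LC3B assay is the reassuring mass spectrum. A normal reporter reading could wrongly suggest that ATG8 binding is unnecessary. The blind spot differs, though. The gene editor needs a more sensitive test, while this team needs a broader one, because LC3B has five relatives.

The plan needs an addition. Although the evidence is limited to one protein, a double-alanine mutant can let go of LC3B, keep most of those relatives and work almost normally. The team should also build a deletion of about ten residues, from just before the motif's four-residue core through its C-terminal flank. They should compare both mutants with the normal protein against all six ATG8s, and reserve "binding-deficient" for one that has largely lost every interaction.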